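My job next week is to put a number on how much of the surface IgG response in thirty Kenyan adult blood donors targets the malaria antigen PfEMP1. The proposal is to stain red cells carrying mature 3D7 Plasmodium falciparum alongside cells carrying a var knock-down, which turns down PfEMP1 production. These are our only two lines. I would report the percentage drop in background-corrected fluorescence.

A 3D7 var knock-down binds about twice as much immune IgG as a knockout of the PfEMP1 trafficking protein SBP1, so my percentage depends on the comparator. I lack that knockout, but with Kenyan adult sera, mild trypsin brings the 3D7 knock-down to about its level.

I will give intact cells of both lines 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C, add inhibitor, wash and stain. Parental binding must fall for the test to count. If treated knock-down binding (T) is below untreated (K), I will report both (P − K)/P and (P − T)/P, with P the untreated parental signal.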